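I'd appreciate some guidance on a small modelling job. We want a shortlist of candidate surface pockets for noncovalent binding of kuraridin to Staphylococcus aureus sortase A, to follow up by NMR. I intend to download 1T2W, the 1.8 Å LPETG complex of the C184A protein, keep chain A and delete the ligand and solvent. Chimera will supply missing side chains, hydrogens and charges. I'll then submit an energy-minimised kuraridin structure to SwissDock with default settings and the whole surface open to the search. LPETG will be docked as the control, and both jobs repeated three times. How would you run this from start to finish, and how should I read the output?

Let's start with what the score responds to: shape, contacts, electrostatics and approximate solvation against a rigid protein. If kuraridin didn't bind at all, we would still get ranked poses, probably in hydrophobic grooves, and repeats could still agree. That limits us to candidates, which is all we need before NMR.

Could C184A create a false pocket? We lose one sulfur atom while keeping the fold and the broad substrate groove. That could alter a pose packed directly against residue 184, but is unlikely to create or erase a whole pocket, and we aren't modelling covalent chemistry. Restoring cysteine in the best poses and checking for clashes is enough.

Could the fixed structure hide a site? The loops flanking the groove move, and calcium influences them, so we may miss some conformations or favour the peptide-bound shape. This affects fine ranking more than a shortlist of several pockets.

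We can therefore run it as planned. We save the original complex as a reference, superposing the peptide-bound copy onto chain A if necessary, then strip ligand and solvent and use Dock Prep, checking His120 protonation. We check kuraridin's stereochemistry, trans chalcone bond and protonation before minimising it, and build LPETG from a fresh conformation. We submit each three times, confirming that the search covers the whole protein.

We read LPETG first, looking for well-ranked clusters in the groove near His120, Ala184 and Arg197. Such a flexible peptide need not reproduce the crystal pose exactly, although missing the groove altogether would weaken our trust in the ranking. We then group kuraridin clusters by location and keep roughly three to five pockets that recur with favourable scores, treating differences of roughly 1–2 kcal/mol as ties rather than affinities. The substrate groove is the likeliest leading candidate. Finally, we list each pocket's residues and compare them with shift changes in an HSQC titration of nitrogen-15-labelled wild-type protein, with calcium present and DMSO matched.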